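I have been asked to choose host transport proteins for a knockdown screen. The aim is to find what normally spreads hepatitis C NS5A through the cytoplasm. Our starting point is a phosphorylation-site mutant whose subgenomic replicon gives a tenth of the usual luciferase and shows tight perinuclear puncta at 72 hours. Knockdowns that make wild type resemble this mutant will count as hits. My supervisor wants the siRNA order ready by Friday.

I should hold the order until I have imaged this mutant beside two unrelated replicons that replicate just as badly. If clustering simply accompanies low replication, our screen could select anything that weakens the replicon.

I'll try domain II substitutions. For each, I'll calculate luciferase at 72 hours over luciferase at four hours and divide by the wild-type ratio. I want values near our mutant's, with similarly reduced NS5A on a blot. The same staining run will include wild type, the phosphomimetic and a polymerase-dead background control. In randomly picked positive cells, I'll measure each punctum's shortest distance to the nuclear outline and summarize per cell.

Dispersed controls would justify treating clustering as a specific phenotype worth screening for, though they wouldn't prove that it causes the replication defect. Clustered controls would mean rethinking our definition of a hit.

A plasmid test is tempting with Friday approaching, but neither clustering nor normal staining there reliably predicts the replicon pattern. Other groups' findings are mixed, so I'll check ours in independent electroporations before we spend the money.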